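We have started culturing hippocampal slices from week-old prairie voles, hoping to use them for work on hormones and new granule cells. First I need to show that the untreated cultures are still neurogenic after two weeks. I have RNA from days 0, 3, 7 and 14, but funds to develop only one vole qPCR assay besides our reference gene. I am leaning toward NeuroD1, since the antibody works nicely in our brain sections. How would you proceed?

Spend the money on DCX. However well NeuroD1 labels progenitors in brain sections, its bulk mRNA can stay flat in cultured mouse slices that have lost about nine tenths of their neuron production. With ΔCt as DCX Ct minus reference Ct, plot 100 × 2^−(ΔCt − mean day 0 ΔCt). In mice, DCX, like Hes5, roughly halves within three days and settles near a quarter, understating the real loss. Voles may differ, so compare BrdU/Prox1 counts 14 days after 48-hour pulses begun on days 0 and 7. Validate again once you add hormones.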